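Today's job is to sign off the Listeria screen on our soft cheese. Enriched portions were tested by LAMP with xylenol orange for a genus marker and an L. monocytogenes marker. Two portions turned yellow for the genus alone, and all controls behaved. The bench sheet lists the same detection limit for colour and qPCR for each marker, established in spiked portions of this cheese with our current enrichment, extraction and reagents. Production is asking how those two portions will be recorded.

The detection limits were established for each marker in this very cheese, and that settles my question. A pH dye can miss real amplification when one primer set makes too little acid in food extract. Had the limits come only from purified DNA, or had the species marker lagged behind qPCR, I would retest these negatives by another readout.

Here, colour matches the reference under the conditions we actually use. I will record both portions as Listeria detected, L. monocytogenes not detected, and start our normal response to a genus positive.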